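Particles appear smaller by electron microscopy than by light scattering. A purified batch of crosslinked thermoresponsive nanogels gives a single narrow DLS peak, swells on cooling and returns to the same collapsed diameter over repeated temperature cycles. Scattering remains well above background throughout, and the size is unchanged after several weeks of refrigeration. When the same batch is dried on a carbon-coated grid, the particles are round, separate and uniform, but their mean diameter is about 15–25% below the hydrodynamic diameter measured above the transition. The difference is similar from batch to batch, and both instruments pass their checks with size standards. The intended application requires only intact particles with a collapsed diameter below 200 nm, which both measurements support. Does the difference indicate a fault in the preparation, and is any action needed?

The difference does not indicate a fault, and no action is needed. A dried diameter 15 to 25% below the collapsed hydrodynamic diameter is normal for nanogels.

Even above the transition, the particles hold a good deal of water, which they lose on the grid and under vacuum. DLS measures the hydrated particle, including loose surface chains that slow its diffusion but give almost no contrast in the microscope. It also weights larger particles more heavily, whereas microscopy gives a number average. All of these effects make the DLS value the larger one.

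The reversible swelling, stable size and uniform, separate particles show that the preparation is sound, and both methods meet the 200 nm requirement. Use the batch and report both values with their conditions, quoting the DLS diameter and its measurement temperature as the collapsed size in dispersion.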